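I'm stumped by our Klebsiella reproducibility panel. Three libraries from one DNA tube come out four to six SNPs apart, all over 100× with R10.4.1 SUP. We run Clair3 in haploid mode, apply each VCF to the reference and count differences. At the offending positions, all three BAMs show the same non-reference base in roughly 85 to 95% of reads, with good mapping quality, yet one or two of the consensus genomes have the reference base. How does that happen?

Most likely Clair3 is mislabelling the variant as heterozygous in some libraries and discarding it. Applying a VCF leaves the reference base wherever there is no accepted call, so a shared variant missed in one library becomes a false difference.

Look up the offending positions in Clair3's pileup, full-alignment and merged VCFs, then in the file you actually applied. Where they disappear separates these causes:

1. Clair3 treated them as heterozygous. This is my best bet if you use --haploid_precise, which discards such calls even when depth, quality and allele fraction are good. Rerun an affected library without the haploid flag and look for 0/1 genotypes. If they appear, restore only those supported by the read counts and a second caller, such as BCFtools or PACU. Accepting them all with --haploid_sensitive tends to add more errors than it fixes.

2. They were called, then filtered. If the records are LowQual or straddle a downstream quality or allele fraction cutoff, tune that cutoff on the panel and mask failures with N.

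3. The model called them as reference, which --print_ref_calls will show as RefCall. Check that the Clair3 model matches your basecaller version, and use --no_phasing_for_fa. If the misses cluster in SNP-dense regions, use a closer reference, ideally the isolate's own assembly.

Whichever it is, the lasting fix is to stop treating a missing call as reference. Pool the candidate sites from both callers and all samples, since Clair3's list alone omits any SNP it drops in every carrier, making different isolates look too close. Check each site in every BAM, requiring, say, 20 reads and 80% agreement for either allele, with support on both strands. Write N otherwise, and count differences only where both samples have a base. Your replicates should then be zero or perhaps one SNP apart. Include a known close relative to confirm that real differences survive.

If a few sites persist, split their base counts by strand. Disagreement concentrated on one strand suggests methylation-related basecalling error, which is well recognised in Klebsiella and can fool both callers. Mask those sites, or settle them with a PCR-based library or Illumina reads.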